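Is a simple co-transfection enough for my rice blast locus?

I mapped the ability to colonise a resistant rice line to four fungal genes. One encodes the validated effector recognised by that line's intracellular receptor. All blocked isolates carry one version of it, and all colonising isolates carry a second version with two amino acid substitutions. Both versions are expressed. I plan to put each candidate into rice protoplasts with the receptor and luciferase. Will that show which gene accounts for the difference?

The usual screen pairs each candidate with the receptor, and its weakness is that it cannot detect a gene that suppresses recognition. If every isolate expresses the same recognised effector, mapping can land on a suppressor carried by the colonisers. You then need receptor, effector and candidate together to look for rescue from death.

Your validated effector, however, sits inside the interval, and its two versions separate the isolates exactly. Its variation already accounts for the phenotype, so go ahead with your plan.

1. Clone both effector alleles, plus both alleles of any neighbour that differs in protein or expression. Leave off the signal peptides so that the proteins stay inside the cell with the receptor.

2. Confirm that receptor plus the blocked isolates' effector kills your protoplasts. Stay with rice, since another species may lack signalling partners. If the receptor kills by itself, use less receptor DNA.

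3. From one protoplast preparation, set up receptor alone and receptor with each allele. Keep the reporter, receptor and candidate doses constant, and fill any gaps with a neutral construct.

4. Include matching wells without receptor. A protein that lowers luminescence there is toxic or affects the reporter, so that drop cannot be counted as recognition.

5. Divide each signal by the receptor-alone signal from the same preparation, compare the alleles, and repeat with independent preparations. Ordinary recognition predicts receptor-dependent death with only the blocked isolates' version. Check that both proteins accumulate before attributing the difference to recognition itself.

6. Match the tested alleles to phenotypes across your collection, and treat any new variant as untested.

Keep cell death as the deciding readout even if you also measure binding or phosphorylation, because unrecognised variants can show both. If the two effector alleles behave as predicted, you have your answer without a rescue screen.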